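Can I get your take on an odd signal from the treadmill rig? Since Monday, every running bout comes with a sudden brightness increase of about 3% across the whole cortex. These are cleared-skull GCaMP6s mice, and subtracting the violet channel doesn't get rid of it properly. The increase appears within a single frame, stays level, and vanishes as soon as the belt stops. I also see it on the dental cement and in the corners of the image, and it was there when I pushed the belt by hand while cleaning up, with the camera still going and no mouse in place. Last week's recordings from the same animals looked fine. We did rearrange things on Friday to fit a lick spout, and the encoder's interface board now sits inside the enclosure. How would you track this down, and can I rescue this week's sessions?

Almost certainly an LED on the encoder board is lighting up when the belt moves. A signal with no mouse present rules out biology, and violet correction fails because the stray light is a different fraction of each channel.

To confirm, turn off the excitation and room lights and push the belt while recording.

- If the step disappears when you cover the board, move it outside or mask the LED with black foil tape.
- If it persists but disappears with the lens capped, look for another source, such as infrared from the encoder itself.
- If it survives capping, suspect electrical pickup, and separate the encoder's power and cables from the camera's.

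This week's sessions are probably recoverable, provided nothing saturated. Estimate the added light by subtracting belt-still from belt-moving frames, ideally with a nonfluorescent dummy head in place. Scale that image frame by frame using the corners or cement, and subtract it from each raw channel before motion correction, ΔF/F and violet correction. Avoid regressing out running itself, which would remove real activity. Check that the cement is flat and responses resemble last week's, and drop transition frames if they remain odd.

Record that calibration before moving the board, while the geometry is unchanged. The mice may also have seen the light, so treat visual cortex responses cautiously.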